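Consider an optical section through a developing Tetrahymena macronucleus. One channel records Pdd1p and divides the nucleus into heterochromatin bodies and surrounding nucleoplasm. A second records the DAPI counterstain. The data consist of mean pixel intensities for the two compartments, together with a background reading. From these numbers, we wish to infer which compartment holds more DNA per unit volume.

Use an anti-DNA antibody for this inference, and support it with FISH. The reason follows from how brightness arises.

Approximate a region's intensity as I = B + kC, where B is background, C is DNA concentration, and k is signal per unit DNA. Subtracting background and dividing body (b) by nucleoplasm (n) gives:

R = (I_b − B) / (I_n − B) = (k_b / k_n) × (C_b / C_n).

Thus R equals the concentration ratio only if the label performs equally in both places. These bodies are dim with DAPI and intense with the antibody. The DNA is the same, so at least one label performs unequally.

FISH helps decide between them by showing germline-limited DNA accumulating in the bodies. Most likely, DAPI's k_b is low enough to disguise enrichment as depletion. Its value and cause are unknown, so we can neither correct it nor assume another dye escapes it.

Therefore, calculate R for both labels in identical Pdd1p-defined regions, and verify antibody specificity with DNase. The antibody's k also varies with accessibility and conformation, and the evidence is qualitative, so R expresses only relative staining.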